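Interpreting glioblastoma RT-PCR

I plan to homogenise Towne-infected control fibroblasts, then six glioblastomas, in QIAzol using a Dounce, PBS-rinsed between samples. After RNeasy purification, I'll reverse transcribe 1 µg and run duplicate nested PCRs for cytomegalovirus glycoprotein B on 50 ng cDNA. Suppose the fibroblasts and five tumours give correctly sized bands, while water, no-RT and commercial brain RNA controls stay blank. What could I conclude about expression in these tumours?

The step I'd look at hardest is the order through the Dounce. Your infected fibroblasts go first and will be rich in glycoprotein B RNA. QIAzol preserves that RNA, and a PBS rinse dilutes the film on the glass and pestle without destroying it. The next tumour's QIAzol then recovers what remains. As a rough illustration, if the control contains a hundred million target transcripts and one part in ten thousand carries over, the next sample receives ten thousand. Even the small fraction reaching your reaction could be enough for nested PCR, which detects a few copies. Carryover should decline along the series, but residue can keep shedding, and nested band intensity won't reliably show a gradient.

Your controls don't address this route. The water and commercial brain RNA never entered the Dounce, and carried-over RNA needs reverse transcription just as tumour RNA does, so blank no-RT reactions fit either explanation. Those blanks do make the other concern, contamination with viral DNA or old amplicons, unlikely. Duplicate PCRs merely resample the same extract, and one negative tumour doesn't clear the homogeniser, particularly if it was processed last.

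You could conclude that five preparations contain RNA giving a glycoprotein B-sized product, but not that the tumours expressed it. Towne carryover is my leading explanation. Re-extract untouched pieces of tumour with single-use homogenisers, interspersing CMV-negative tissue and QIAzol blanks through the whole procedure, and prepare the infected fibroblasts last and elsewhere. Rerunning RNA prepared the original way won't help.

Sequence any products alongside your Towne stock across a region that distinguishes strains. A match would support contamination, although a short glycoprotein B sequence can also be shared by clinical strains. Distinct sequences recovered from clean extractions, ideally backed by RNA in situ hybridisation, would support expression in the tumours.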